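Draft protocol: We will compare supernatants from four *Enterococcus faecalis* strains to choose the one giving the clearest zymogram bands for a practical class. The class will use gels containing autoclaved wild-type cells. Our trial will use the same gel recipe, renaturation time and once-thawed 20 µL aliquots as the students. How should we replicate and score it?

Comments: Freezing might cost some activity, but the students' samples will be thawed once too, so the trial includes that loss.

Clearing is an indirect signal, and such signals miss activity that doesn't produce the later consequence. A drug can similarly reduce *Theileria* parasites without slowing their host cells, escaping a screen based on host growth. Here, a hydrolase visible on a less cross-linked derivative may leave no band on normal walls, probably because they hold together after cutting.

That may well happen in your lanes, but it misleads only if missing bands are read as missing enzymes. You are choosing what students will see best on this very gel, and an invisible enzyme cannot change the winner. Proceed as drafted.

1. Grow three independent cultures of each strain.
2. Run each set of four on one gel.
3. Rank band clarity with the labels hidden, and choose the most consistently clear sample.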